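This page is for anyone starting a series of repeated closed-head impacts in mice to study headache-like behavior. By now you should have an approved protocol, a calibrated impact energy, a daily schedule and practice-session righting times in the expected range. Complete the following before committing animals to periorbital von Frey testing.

None of those records shows where the piston lands.

1. Center contact over bregma using external landmarks, because hits about 5 mm forward can leave thresholds near sham.
2. Ink the piston and inspect the mark. Both locations delay righting similarly, so timing recovery cannot verify placement.
3. Pilot bregma hits against sham and any alternative site at equal energy, because the evidence is limited to male mice under narrow conditions.
4. If righting slows but thresholds hold, recheck placement before raising energy, since the hit may simply be misplaced.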